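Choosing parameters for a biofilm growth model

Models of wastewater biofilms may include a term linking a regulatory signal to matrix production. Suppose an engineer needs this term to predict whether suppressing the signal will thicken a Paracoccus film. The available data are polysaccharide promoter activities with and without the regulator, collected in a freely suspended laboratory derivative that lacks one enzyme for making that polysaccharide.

Obtain the parameter from cells that still make matrix. Losing a biosynthetic enzyme can change the promoter's dependence on a regulator, so the existing ratio could predict a response that real films scarcely show. Measure the reporter with and without the regulator in both the intact and enzyme-deficient backgrounds, together, under film-forming conditions. Homogenize whole cultures, and normalize all to lysate protein if lumps remain. Compare fold changes and absolute differences, and give the model the intact pair's values. Such discrepancies are sparsely documented, and this comparison shows whether one exists here.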